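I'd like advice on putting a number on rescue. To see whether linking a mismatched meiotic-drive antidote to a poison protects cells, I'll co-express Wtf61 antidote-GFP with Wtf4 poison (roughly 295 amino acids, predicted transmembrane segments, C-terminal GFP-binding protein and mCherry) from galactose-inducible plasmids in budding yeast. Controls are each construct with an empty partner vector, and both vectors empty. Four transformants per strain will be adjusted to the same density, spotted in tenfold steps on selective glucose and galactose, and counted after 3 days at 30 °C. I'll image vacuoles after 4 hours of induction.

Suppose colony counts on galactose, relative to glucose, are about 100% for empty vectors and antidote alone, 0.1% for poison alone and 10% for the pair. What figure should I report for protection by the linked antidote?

Your glucose counts correct for cells spotted, but not for differences that appear on induction. The pair carries a second induced gene, which might reduce poison expression. With low-copy plasmids, competition from one extra GAL promoter should be slight and is unlikely to explain a hundredfold gain. Total mCherry in your four-hour images offers a rough check, although vacuolar delivery can also change that signal.

The pair also loads GFP onto the poison, which might hinder it regardless of the antidote. However, the poison already kills while carrying GFP-binding protein and mCherry, so extra bulk alone is a less likely explanation. Your controls measure the effect of the whole antidote-GFP construct. Claiming that rescue requires both Wtf61 and the link would take comparisons with free GFP and untethered Wtf61.

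Report that the linked antidote restores colony formation to about 10%, against 0.1% for poison alone, a roughly hundredfold increase. As a fraction of the loss recovered, that is (10 − 0.1)/(100 − 0.1), or about 10% rescue. Call it partial protection, since about 90% of cells still fail to form colonies.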